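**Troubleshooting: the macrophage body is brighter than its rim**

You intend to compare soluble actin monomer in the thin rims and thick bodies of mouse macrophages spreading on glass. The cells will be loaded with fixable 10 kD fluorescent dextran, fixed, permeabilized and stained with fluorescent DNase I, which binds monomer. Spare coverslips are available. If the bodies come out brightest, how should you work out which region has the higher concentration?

Dividing DNase I by dextran corrects thickness only. In cultured Aplysia growth cones, live detergent extraction removes most peripheral staining but proportionally less central staining. If macrophages behave similarly, the ratio could overstate soluble monomer in their bodies.

Extract a live sister coverslip for 3–5 minutes with 1% Triton X-100 in osmotically matched, cytoskeleton-stabilizing buffer. Fix, stain and image identically. For each region, divide mean extracted by mean fixed-first staining, both background-subtracted. If these fractions are substantial and unequal, report them, then check longer extraction and mitochondrial overlap before correcting. Otherwise, keep the dextran ratio.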